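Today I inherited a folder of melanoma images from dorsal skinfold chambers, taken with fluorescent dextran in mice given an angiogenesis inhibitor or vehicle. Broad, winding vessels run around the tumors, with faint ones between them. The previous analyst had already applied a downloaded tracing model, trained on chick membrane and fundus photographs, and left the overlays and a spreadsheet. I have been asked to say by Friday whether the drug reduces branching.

Each count comes from a model drawing centerlines on vessels unlike those it learned from. It may draw a net inside one broad tumor vessel and put several markers on one fork. That barely changes length, so neither sensible lengths nor tidy overlays reassure me. Counts could be around tenfold high, though the evidence is too slight to assume any factor.

I am tempted by the faint vessels, but I will start with the broadest. If the drug merely narrows them, I could mistake fewer false junctions for reduced branching.

Before opening the overlays, I will settle whether capillaries count and mark junctions myself in wide-vessel regions from both arms, plus a fine-vessel patch. Then I will zoom in and log links within lumens, repeated markers, artifacts and misses separately. I need automated/manual for each arm, and plots of manual minus automated against their mean for branches and length.

If false junctions are frequent or uneven, I will budget twelve minutes per image for hand tracing. Retraining or validated length would be my alternatives.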